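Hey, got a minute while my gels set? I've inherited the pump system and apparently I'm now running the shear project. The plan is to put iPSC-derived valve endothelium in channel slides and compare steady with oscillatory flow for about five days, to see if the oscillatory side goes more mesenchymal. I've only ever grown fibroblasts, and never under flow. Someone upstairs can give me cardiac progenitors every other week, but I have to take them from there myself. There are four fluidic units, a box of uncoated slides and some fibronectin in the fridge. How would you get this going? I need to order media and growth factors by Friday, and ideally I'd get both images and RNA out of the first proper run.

I'd learn the pump on HUVECs while you get the differentiation going, since keeping a monolayer attached for five days is usually the hard part. Check your units first: assuming it's an ibidi system, oscillation generally needs a second unit's valve, so four units may not mean four slides.

For Friday, order EGM-2, VEGF165, FGF2, SB431542, TGFβ2, Accutase, CD144 beads, perfusion sets, a low-input RNA kit, and VE-cadherin and SM22 antibodies. Ask upstairs today what stage their progenitors are and how they're made, then match a published valve endothelial protocol, as that decides your basal medium and any extra factors. For monolayer progenitors made with Wnt3a/BMP4 then FGF2/BMP4, order E6 and Matrigel too, and specify with 100 ng/mL VEGF alone for six days. Adding BMP4 and TGFβ1, which both promote EndMT, can give cells that stain well but later turn mesenchymal on their own, masking a flow effect.

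Other routes take one to two weeks, often with around 50 ng/mL VEGF. Purify with the beads, check CD31 and NFATC1, and freeze a bank so you aren't tied to deliveries. SB431542 at 5 to 10 µM helps during expansion, but remove it two days before flow because it blocks EndMT. Keep VEGF equal during the run and normally low, since it dampens EndMT, but leave VEGF-only cells at 100 ng/mL until you know they're stable on less. Drift varies between labs, so first check that static cells keep VE-cadherin without gaining SM22 for a week in your run medium.

Coat with 50 µg/mL fibronectin for an hour at 37°C. Uncoated plastic can hold cells poorly, so I'd also order ibiTreat 0.4 mm Luer slides. Seed about 100,000 cells/cm² and start once confluent. Equilibrate tubing and medium in the incubator overnight, because bubbles strip cells. Ramp both groups from 2 to 10 dyn/cm² over a day, then switch one to ±10 at 1 Hz, lowering both if cells peel. Change half the medium every two days. Include static wells with and without 10 ng/mL TGFβ2 to show the cells can respond.

Use separate slides for images and RNA, connected in series if necessary, and recalibrate for the added resistance. Fix one in 4% PFA for ten minutes and lyse the other directly in the channel, checking yield during your practice run. Measure KLF2, which should be higher under steady flow, alongside CDH5, SNAI2 and TAGLN, then repeat across three differentiations.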